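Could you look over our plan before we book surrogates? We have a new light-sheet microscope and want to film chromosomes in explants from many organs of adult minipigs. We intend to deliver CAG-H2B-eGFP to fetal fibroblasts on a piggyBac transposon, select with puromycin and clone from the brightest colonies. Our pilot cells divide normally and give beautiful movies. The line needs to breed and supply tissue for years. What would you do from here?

I would change the construct first. Pigs expressing H2B-eGFP strongly from CAG can be normal at birth, then develop hind limb lameness, tremor and ataxia at three to five months, badly enough to require euthanasia. Your movies cannot reveal that risk. Too much histone fusion is the likely cause, and picking the brightest transposon colonies would favor high doses.

Let the endogenous beta-actin gene, ACTB, drive the reporter instead. Expect about half the brightness of a CAG line, which is ample for live chromosome imaging and compatible with healthy breeding pigs.

1. Cut the ACTB 3′ untranslated region with Cas9, leaving the coding sequence, stop codon and native polyadenylation signal intact.
2. Supply a circular donor with an encephalomyocarditis virus internal ribosome entry site (IRES) followed by porcine H2B-eGFP, between homology arms of about 1 kb each. Include no promoter, added polyadenylation signal, drug marker or intact guide target. One transcript will yield actin and the reporter as separate proteins.
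3. Sort green fibroblasts about four days after transfection, allowing for only about 2% positives, and grow single-cell colonies.
4. Verify both junctions and a remaining wild-type allele with primers outside the arms. Clone from heterozygous colonies with uniform nuclear signal, without ranking them by brightness.
5. Follow gait in founders and offspring well past five months before expanding the herd. Examine the brain, spinal cord and muscle of any affected pig. Mate carriers to wild types, expecting about half the piglets to be carriers, because homozygotes are unassessed.
6. Compare GFP with DAPI in frozen sections of each organ you will film. Paraffin destroys the fluorescence, so embedded samples need anti-GFP antibody.

The dose explanation is unproven, since integration method and other construct features might contribute, and no safe threshold is known. Your own gait records are therefore an essential check.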